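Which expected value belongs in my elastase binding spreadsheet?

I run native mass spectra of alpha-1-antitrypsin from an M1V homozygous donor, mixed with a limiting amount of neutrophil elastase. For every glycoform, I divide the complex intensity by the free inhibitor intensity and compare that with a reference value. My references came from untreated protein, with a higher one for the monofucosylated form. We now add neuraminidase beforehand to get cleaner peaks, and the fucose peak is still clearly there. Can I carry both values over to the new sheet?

Best answer: No. Give matching mono- and non-fucosylated forms of desialylated M1V one shared reference, measured on digested protein. The fucose survives neuraminidase, but its binding advantage disappears, probably because core fucose works by repositioning the glycan's sialylated tips. Your old values would make normal fucosylated protein look deficient. Keep them for sialylated M1V only. To confirm this, assay both preparations at the same elastase dose, at least three times, and divide the fucosylated ratio by the non-fucosylated ratio. Expect about one after digestion. Repeat the check for any other protein or variant.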